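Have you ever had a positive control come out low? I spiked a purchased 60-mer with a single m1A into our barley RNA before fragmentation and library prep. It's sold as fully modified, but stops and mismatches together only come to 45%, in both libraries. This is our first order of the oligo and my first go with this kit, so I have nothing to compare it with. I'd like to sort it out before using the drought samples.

A reading of 45% is plausible for an oligo sold as fully modified, and it doesn't mean your libraries failed. My first suspect is that some of the m1A has become m6A through Dimroth rearrangement, which can happen during alkaline deprotection at synthesis or during hot, alkaline fragmentation. Since m6A reads as A and has the same mass as m1A, the supplier's intact mass check would miss it.

The other main possibility is incomplete detection. Reverse transcriptases sometimes insert the correct base opposite m1A, depending on enzyme and context. Short stopped cDNAs also disappear in cleanup or mapping, and kits that ligate both adapters before RT lose them altogether.

Start with the existing data. Lower the minimum read length, allow more mismatches, inspect soft clipping, and count only reads that cross the site or stop at it. Fragmented 60-mers are particularly vulnerable to these filters.

The most decisive experiment is nucleoside LC-MS on untouched oligo, with m1A and m6A standards, since they separate chromatographically. Submit a mock-fragmented aliquot alongside it. Substantial m6A in the stock means asking for a replacement or correcting for the measured purity. If it appears after fragmentation, use shorter, cooler treatment near neutral pH. If both are nearly all m1A, look to the RT and cleanup, and try Induro or TGIRT with better retention of short products.

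Without LC-MS, compare those two aliquots by primer extension using an enzyme that m1A blocks strongly, such as AMV, at low dNTP concentration. A nearly complete stop in both points to the library workflow. Also check m1A58 in any barley tRNA reads, because a strong signal there argues against wholesale damage during preparation.

You don't need the control to reach 100% before comparing the same site in drought and watered plants. Once handling damage is excluded, a reproducible 45% is a usable benchmark for consistency between libraries. Don't use it as a correction factor for barley sites, since detection can differ even between sites with similar flanking sequence. Freeze single-use aliquots, spike every sample equally, and prepare both groups together.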